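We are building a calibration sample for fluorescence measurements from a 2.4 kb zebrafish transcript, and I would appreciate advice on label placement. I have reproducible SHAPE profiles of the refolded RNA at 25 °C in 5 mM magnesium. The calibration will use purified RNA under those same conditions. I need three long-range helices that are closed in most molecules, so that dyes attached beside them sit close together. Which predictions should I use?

Use the SHAPE-directed prediction. It can mislead people who are searching for biologically important contacts, because a pairing that needs a protein or forms only briefly may be missing from refolded RNA. They need to consider a fold without SHAPE as well and tolerate reactive strands. You need helices that are closed in most molecules under the conditions you probed, and your data bear directly on that.

Fold all 2.4 kb with the reactivities as restraints and leave the pairing distance unrestricted. Calculate pairing probabilities, then choose three well-supported long-range helices with low reactivity on both sides. Pass over any with a strongly reactive strand or a more probable local partner, since a helix that is usually open would make a poor calibration site. There is no reason to reserve a site for a helix predicted by thermodynamics alone.

Place the dyes next to the chosen stems without altering their paired bases. Then repeat the probing on the labeled RNA to confirm that labeling has preserved the fold.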